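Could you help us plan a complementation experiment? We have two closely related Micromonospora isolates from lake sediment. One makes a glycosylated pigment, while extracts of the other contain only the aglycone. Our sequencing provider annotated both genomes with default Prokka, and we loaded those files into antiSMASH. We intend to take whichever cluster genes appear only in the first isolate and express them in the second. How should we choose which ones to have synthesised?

Ordinarily one would subtract one gene list from the other, but your lists could have you ordering a gene that the recipient already carries. By default, Prokka deletes coding sequences overlapping its RNA predictions, including dubious tRNAs on the opposite strand. antiSMASH does not call genes afresh in annotated records, so the deletion looks like a strain difference.

1. Before ordering, rerun both unannotated assemblies: `antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir <results> <assembly FASTA>`. This matters most, because it bypasses the overlap filter.

2. Align the clusters by protein similarity and gene order, then transfer your tags by position and strand.

3. Query the recipient's DNA with each candidate using tblastn. Where only a tRNA occupies the expected site, check Prokka's log for an excluded coding sequence. The frequency of this error is unknown, so your own sequences must settle it.

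4. Order candidates that are truly absent or disrupted in the recipient, favouring glycosyltransferases and sugar biosynthesis enzymes. If a contig ends before the expected site, sequence across it first.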